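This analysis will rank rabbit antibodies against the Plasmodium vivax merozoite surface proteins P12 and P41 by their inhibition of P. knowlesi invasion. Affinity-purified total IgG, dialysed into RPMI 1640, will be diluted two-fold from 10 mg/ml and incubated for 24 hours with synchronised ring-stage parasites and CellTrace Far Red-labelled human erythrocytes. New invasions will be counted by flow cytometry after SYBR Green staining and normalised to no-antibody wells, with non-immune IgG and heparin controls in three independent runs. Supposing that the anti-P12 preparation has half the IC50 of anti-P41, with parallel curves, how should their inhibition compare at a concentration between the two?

My first thought is that intact IgG has two arms, so it could cross-link antigen or clump merozoites without blocking any function of P12 or P41. Non-immune IgG wouldn't reveal that. But merozoites invade quickly after release, which limits clumping, and an invasion prevented by cross-linking is still prevented. Even a large contribution would change my account of the mechanism while leaving the ranking intact.

Next I wonder what else reaches the cells. Elution buffer or preservative could harm parasites, but dialysis into RPMI removes both. The non-immune IgG covers protein load and handling, and Far Red labelling is the same in every well. To mislead me, a contaminant would have to survive dialysis and mimic a twofold potency difference with parallel curves, which seems unlikely.

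Timing also deserves a look, since P. knowlesi takes roughly 27 hours per cycle in human cells. Very young rings might not finish in 24 hours, but rings already several hours old should. A clear gap between the no-antibody and heparin wells would confirm enough reinvasion.

So I expect anti-P12 to inhibit more. Between the two IC50 values, it will give more than 50% inhibition and anti-P41 less than 50%, assuming both curves span the full range. With a Hill slope near one, I estimate roughly 59% against 41% at the geometric midpoint, and steeper curves would widen the gap. That makes anti-P12 twice as potent per milligram of total IgG, though the difference could reflect either more specific antibody or better antibody.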